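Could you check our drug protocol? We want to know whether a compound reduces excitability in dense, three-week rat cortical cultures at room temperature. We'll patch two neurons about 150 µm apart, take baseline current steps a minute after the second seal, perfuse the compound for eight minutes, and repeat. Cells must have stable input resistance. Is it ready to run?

Your baseline comes straight after you've touched the preparation, while your treated reading comes much later. Cells react to being handled, so that difference alone can shift a comparison. Cell biologists meet this with a sensor for the signalling protein TC10: detaching the cells with trypsin drops its signal so far that real inactivators would look ineffective.

Your starting value would be displaced upwards instead. Approaching and sealing onto a neuron mechanically sets off a calcium wave, and responding neighbours then give roughly 25% more evoked spikes. This fades within five to ten minutes, just as your compound washes in, so an inert drug could look inhibitory.

Move the baseline before you start. Approach with the least pressure that keeps the tip clean, then wait ten minutes after the latest seal before collecting anything from either cell, even cell-attached spikes. A failed attempt resets the timer. Use the same delay for drug and vehicle. Don't shorten it because input resistance looks stable, since that holds steady even while excitability is raised.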